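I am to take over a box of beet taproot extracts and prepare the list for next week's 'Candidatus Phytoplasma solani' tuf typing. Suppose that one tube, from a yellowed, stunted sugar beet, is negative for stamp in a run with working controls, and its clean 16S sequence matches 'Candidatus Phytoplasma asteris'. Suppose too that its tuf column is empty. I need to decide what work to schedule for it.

An empty tuf entry for a sick beet makes me think about reruns. Among stamp-positive sugar beet taproots from the Pannonian Plain, nearly half amplify poorly or not at all in the usual nested tuf PCR. For those I would schedule fusAF1/tufBR1 followed by fusAF2/tufBR1 before giving up on a type.

But that reasoning starts from evidence that 'Ca. P. solani' is in the root, and I have none for this tube. Its stamp test is negative with valid controls. The 16S result shows that the extract contains amplifiable phytoplasma DNA, and it names a different species. The categories I am assigning, tuf-a, tuf-b and tuf-d, describe strains of 'Ca. P. solani'. Even if I obtained a tuf product from this beet, an asteris amplicon would have no place among them.

So the empty cell is not a gap that I need to fill. I will record the root as 'Ca. P. asteris', mark the tuf column as not applicable, and leave it out of both the typing run and the denominator for type frequencies.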